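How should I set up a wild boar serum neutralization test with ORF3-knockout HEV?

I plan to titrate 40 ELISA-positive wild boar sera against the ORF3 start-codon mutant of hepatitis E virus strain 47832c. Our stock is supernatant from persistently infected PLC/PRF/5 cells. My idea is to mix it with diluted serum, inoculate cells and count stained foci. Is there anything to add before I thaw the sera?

Yes, strip the virus with deoxycholate first. ORF3 recruits capsids for budding, so you might expect the knockout to be naked, but PLC/PRF/5 cells still release it in a quasi-envelope. That membrane hides the capsid from antibodies, and even strongly neutralizing boar sera look negative. Deoxycholate dissolves it and leaves the capsids infectious.

These are workable starting conditions:

1. Clarify the supernatant at 3,220 × g for 7 minutes, and save an untreated aliquot.
2. Add 10% (w/v) aqueous sodium deoxycholate to 1% final, and incubate for 2 hours at 37°C.
3. Ultrafilter in a 50,000 molecular weight cutoff polyethersulfone unit at 3,320 × g for 10 minutes.
4. Titrate the retained virus and set your dose by infectivity, since the knockout is less infectious per RNA copy than wild type.

Then mix that dose of treated virus with fourfold dilutions of your 40 sera and count foci as planned. Strong sera neutralize stripped virus at roughly a thousandfold dilution or more, so carry each series well past that point.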